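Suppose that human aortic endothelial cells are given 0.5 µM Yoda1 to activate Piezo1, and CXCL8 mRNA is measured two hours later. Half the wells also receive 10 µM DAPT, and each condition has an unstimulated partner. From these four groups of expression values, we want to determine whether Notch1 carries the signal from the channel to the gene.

Write induction as R(C, N), where C is the calcium signal and N is 1 when Notch cleavage is available and 0 when it is blocked. We want R(C, 1) − R(C, 0).

However, 10 µM DAPT can also lower calcium to a value C′, roughly 0.7C. What we observe is therefore:

R(C, 1) − R(C′, 0) = [R(C, 1) − R(C, 0)] + [R(C, 0) − R(C′, 0)].

The first bracket is Notch's contribution, and the second comes from reduced entry. A modest difference could lie entirely in the second, implicating neither Notch nor γ-secretase. The procedure follows from separating them.

First, determine C′/C, because 0.7 is a thinly supported value that may not hold in aortic cells. Give parallel wells 2 µM fura-2-AM for 60 minutes and a 30-minute wash. Preserve the doses and inhibitor schedule, and add Yoda1 after a 60-second baseline. Take the baseline-subtracted 340/380 integral over a fixed window containing the sustained phase, less that of the unstimulated partner. The fractional loss is 1 − C′/C.

Second, remove the second bracket by blocking cleavage at unchanged calcium. Inhibiting ADAM10 with 5 µM GI254023X can achieve this within detection limits. Since both proteases have additional targets, include NOTCH1 knockdown, and verify calcium for each intervention.

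Third, run every intervention and its control with and without Yoda1. Assess Notch1 cleavage at 30 minutes and CXCL8 at two hours, with HES1, HEY1 and DLL4 confirming pathway activation. Use the shared vehicle as the denominator throughout, since near-zero inhibited baselines make ratios unstable.

Fourth, recognise that R need not be linear, so subtracting percentages is unjustified. Titrating Yoda1 down to C′ approximates R(C′, 1) for comparison with DAPT, though this approach is unvalidated.

If induction falls when calcium is spared, the first bracket is supported. If only DAPT lowers it although all interventions suppress cleavage, suspect the second.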